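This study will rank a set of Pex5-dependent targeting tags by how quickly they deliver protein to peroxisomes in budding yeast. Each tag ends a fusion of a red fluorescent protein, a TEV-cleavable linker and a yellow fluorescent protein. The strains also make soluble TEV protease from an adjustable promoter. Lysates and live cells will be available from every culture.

The primary outcome will be the location of the red fragment, which records the order of events. Cutting before import strands it in the cytosol, whereas cutting after import leaves it in peroxisomes.

Band ratios will not determine rank. Peroxisomes admit folded complexes, so protease probably accompanies the reporter inside and continues cutting. Tags that differ about tenfold in import before cleavage could then give indistinguishable lanes.

With reporter expression fixed, we will vary protease about a hundredfold and include a protease-free control. Confocal images must show yellow puncta throughout, and red puncta without protease. At a common level with measurable red signal in both compartments, we will mask peroxisomes in yellow and calculate B, the background-corrected ratio of peroxisomal to cytosolic mean red intensity. Tags will be ranked from highest to lowest f = Bv/(Bv + 1 − v), the approximate fraction imported uncut, taking the peroxisomal volume fraction v as 0.0085.

Because protease entry is only inferred, we will verify the order independently by testing how well each tag sequesters an enzyme from a membrane-impermeant substrate.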